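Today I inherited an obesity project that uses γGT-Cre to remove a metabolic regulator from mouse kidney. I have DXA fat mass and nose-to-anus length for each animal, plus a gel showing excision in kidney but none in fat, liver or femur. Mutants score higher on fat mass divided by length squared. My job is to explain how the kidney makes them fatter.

My denominator is mostly backbone, and a 5% shorter body raises this index by about 10% with no extra fat. The clean femur does not settle matters, because γGT-Cre can recombine in spine without showing up in long bone. Evidence across genes is lacking, so I will check our line by running separate spinal excision PCR, inspecting tails, and taking radiographs for fused or wedged vertebrae in both genotypes. Until then, I will compare fat mass directly, also adjust it for femur length, and hold off on a renal explanation.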